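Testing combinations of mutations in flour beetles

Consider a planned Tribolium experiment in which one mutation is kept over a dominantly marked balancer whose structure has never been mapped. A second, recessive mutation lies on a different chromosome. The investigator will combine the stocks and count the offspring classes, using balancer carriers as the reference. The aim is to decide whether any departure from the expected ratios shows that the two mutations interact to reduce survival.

A marker reports only the piece of chromosome to which it is attached. If a balancer consists of two separable pieces, some marked offspring can lack essential genes and die, distorting the reference class.

This happens with the Drosophila X balancer FM7-A, Tb¹, whose tip lies on an unmarked fourth chromosome. Balancer males made homozygous for another fourth lose the tip and die. For the beetle balancer, such a hidden translocation is only a risk, but it deserves checking because the conclusion depends on exact segregation.

Run a control without either experimental mutation. Cross balancer carriers to a strain with a harmless recessive marker on the same chromosome as the second mutation. Backcross balancer offspring to that strain, and score about 50 balancer progeny of each sex, ideally alongside another balancer. Roughly half should show the marker. A missing class suggests that the balancer does not assort freely from that chromosome, although it does not prove a translocation.

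If the control gives ordinary ratios, proceed. If a class is absent, change balancers before claiming an interaction.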